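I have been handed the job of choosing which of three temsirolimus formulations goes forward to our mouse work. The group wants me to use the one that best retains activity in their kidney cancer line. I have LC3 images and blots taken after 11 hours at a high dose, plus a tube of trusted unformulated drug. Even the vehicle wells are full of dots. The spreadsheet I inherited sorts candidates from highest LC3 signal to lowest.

First I need to see which way trusted drug moves LC3 under these conditions. All those dots suggest high basal flux, where active drug can clear autophagosomes faster and lower the signal. My spreadsheet might put a dead formulation first. The precedent is thin, so I will run the reference three times independently, with and without chloroquine, before setting limits. If LC3 falls, candidates must match that fall, and chloroquine must prevent it. I will then rank those that pass by a phospho-S6 dilution series, since one saturating dose cannot measure potency.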